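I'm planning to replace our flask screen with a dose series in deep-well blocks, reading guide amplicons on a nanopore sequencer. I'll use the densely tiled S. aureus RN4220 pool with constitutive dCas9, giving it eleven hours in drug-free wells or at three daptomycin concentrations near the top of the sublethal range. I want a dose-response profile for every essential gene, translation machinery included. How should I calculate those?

With dCas9 on throughout, selection against ribosomal knockdowns runs in every well, including the drug-free ones. Many coding-strand guides will be gone by harvest, whichever sequencer I use. Fitting curves to them would mean fitting noise.

I need the template-strand guides for those genes. They repress only partly, so they persist, and in this strain many ribosomal ones gain relative fitness at high sublethal doses of bactericidal drugs.

I'll save an inoculum sample and split all counts by strand. Coding-strand guides stay my default. Wherever a gene's coding-strand guides are under 10 reads in both the dosed and drug-free wells, I'll draw a separate, labeled template-strand profile of normalized log2(dosed/drug-free). Intergenic guides will provide the null at each dose. A flat profile stays undecided, since the knockdown might be too slight.

A rising curve will be tempting, but higher doses may allow fewer doublings and flatter slow growers. I'll take two enriched guides into individual strains and plate for colony counts, with and without daptomycin, next to a non-targeting strain.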